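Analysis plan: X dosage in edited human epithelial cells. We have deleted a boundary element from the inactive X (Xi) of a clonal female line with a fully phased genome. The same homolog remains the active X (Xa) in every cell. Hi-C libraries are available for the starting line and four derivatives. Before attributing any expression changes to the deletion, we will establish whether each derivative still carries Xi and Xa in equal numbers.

The edit may refold the very chromosome we intend to count. Pairs within a chromosome (cis) can overstate Xi abundance, and refolding can enlarge that excess, so neither total coverage nor division by the starting line is dependable. Dosage will therefore be estimated solely from pairs between chromosomes (trans).

We will retain deduplicated trans pairs with mapping quality of at least 30 at both ends, discard Xi–Xa pairs, and assign each end by its own variants. The Xi/Xa count ratio will be divided by the ratio of summed autosomal haplotype counts, omitting clearly imbalanced autosomes. Departures from 1 will be judged against the scatter of autosomes normalized identically. An extra Xi predicts about 2, and an extra Xa about 0.5.

An excess confined to calculations that include cis pairs will be treated as a probable artifact. Because support for this approach comes from limited mouse DNase Hi-C data, we will verify it against genomic DNA allele ratios. X-paint FISH will supply absolute counts, and we will not claim to exclude rare abnormal cells.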